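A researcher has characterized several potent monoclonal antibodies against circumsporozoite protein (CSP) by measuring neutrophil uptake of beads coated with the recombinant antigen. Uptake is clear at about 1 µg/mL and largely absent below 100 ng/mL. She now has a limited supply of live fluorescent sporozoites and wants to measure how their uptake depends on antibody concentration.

Question 1. Which concentrations should she try first?

Answer. She should begin near the bead floor and dilute through three to four logs, for example 125, 25, 5, 1, 0.2 and 0.04 ng/mL. This centers the experiment on low ng/mL doses, where potent antibodies can already produce robust sporozoite uptake.

Question 2. Why would the concentrations that worked on beads serve her poorly?

Answer. Beads can require on the order of a hundred times more antibody for clear uptake, perhaps because of differences in antigen display or handling. Their range will probably overshoot the informative part of the parasite curve. High doses can also kill sporozoites directly, confounding the measurement.

Question 3. How will she know whether she chose well?

Answer. She must check, because the supporting evidence is sparse and does not establish a midpoint. With volume, parasite count and parasite source fixed, she compares each dose with a no-antibody control. Uniformly high uptake calls for lower doses. Uptake still rising at the top calls for higher ones, with viability monitored.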